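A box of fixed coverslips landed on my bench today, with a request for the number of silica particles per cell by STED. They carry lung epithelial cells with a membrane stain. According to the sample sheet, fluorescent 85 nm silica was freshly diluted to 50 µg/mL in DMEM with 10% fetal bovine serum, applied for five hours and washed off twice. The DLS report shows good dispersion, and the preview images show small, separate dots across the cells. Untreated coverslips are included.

Is there any reason to redo the exposure before counting? Silica counts can fail when cells are dosed without serum. Under those conditions, even a suspension with a good DLS report can leave micrometre-sized agglomerates on the membranes, which overload the detector and cannot be segmented. These cells received their particles in 10% serum, and the previews show the separate dots I would expect. The coverslips can go through the ordinary workflow.

1. I will record the dose as a number concentration, N = C/(ρπd³/6). With C at 50 µg/mL, a density ρ of 1.8 g/cm³ and a diameter d of 85 nm, that is close to 9 × 10¹⁰ particles/mL.
2. I will set the excitation so that individual spots are clear and within the detector's range, then view the untreated cells at the same settings to see the background.
3. I will collect stacks through entire cells in the particle and membrane channels, using pixels of about 30 nm and axial steps of 130 nm.
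4. I will deconvolve the stacks, apply Otsu thresholds and fill the membrane outline to define each cell's interior.
5. I will separate touching particle signals by watershed and keep only objects lying wholly within that interior.
6. I will report objects per cell, with the spread between cells, and list particle estimates separately. At roughly 75 nm lateral resolution, most objects should be single particles of this size. For a broader object of width w, I will compare w/d for a chain, 0.91(w/d)² for a sheet and 0.74(w/d)³ for a sphere. These give only a rough range, because blur enlarges small objects and bleaching removes dim ones.

The report will state that the numbers describe five hours of uptake in complete medium. I can book the microscope and start on the samples as supplied.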